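Whatever we add to living cells in order to observe them may also change them. Pipettes used to find connections between rat hippocampal neurons can miss most of them, possibly because their leaking solution suppresses transmission beforehand. The recordings still look excellent.

Bafilomycin, given to stop cellular recycling so that turnover can be measured, also boosts an early recycling signal, probably through reactive oxygen species. On that signal, fed controls then look partly starved. In neither case can the baseline be assumed untouched, which brings me to your plan.

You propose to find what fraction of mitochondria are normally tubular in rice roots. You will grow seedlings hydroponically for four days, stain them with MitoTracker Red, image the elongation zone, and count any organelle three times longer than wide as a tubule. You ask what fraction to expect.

Every root will be dosed before it is seen, so any reaction will be hidden in your answer. Your dye is their pipette solution or drug, and your tubule count their baseline. I suspect that it will read high, because MitoTracker Red can make Arabidopsis mitochondria look larger and longer than protein markers do. The cause is unproven, and I can't give you a figure for rice.

Please take the native fraction from unstained rice expressing a matrix fluorescent protein. To test my suspicion, stain half of those seedlings, mock-stain the rest, and score both in the reporter channel. With dye data alone, call your result the fraction among stained mitochondria.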